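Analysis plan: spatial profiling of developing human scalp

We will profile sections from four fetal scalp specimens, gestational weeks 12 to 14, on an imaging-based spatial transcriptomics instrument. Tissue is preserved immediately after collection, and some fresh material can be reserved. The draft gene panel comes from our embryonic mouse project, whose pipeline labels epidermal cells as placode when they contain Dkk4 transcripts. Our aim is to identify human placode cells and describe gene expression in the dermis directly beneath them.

Cell assignment. We will replace the DKK4 rule with one based on EDAR, FGF20 and SHH, checked against morphology. DKK4 is expected to be at background in uncultured human fetal skin, even where other WNT targets are expressed. The inherited rule would therefore miss real placodes and misclassify the dermis below them. The replacement markers will also establish RNA preservation.

Panel selection. Before ordering, we will examine raw counts and detection fractions in human data. Candidates will be nominated when average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis) exceeds 1.5. A whole-skin RT-PCR band will not qualify a gene, because trace RNA can produce one. We will not require KRT17, which lacks human placode enrichment, or SOX2, which misses the earliest human condensates.

Samples. Native expression will be estimated only from uncultured tissue. Scalp placodes emerge around week 12, so we will confirm their presence in the youngest specimens.

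Probe validation. Reserved skin will spend about 20 hours on filters at 37°C in DMEM containing 5% fetal bovine serum, with either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2. Both groups will be run with the human panel. One figure will show embryonic mouse skin with mouse probes, native human skin, vehicle explants and stimulated explants. We anticipate strong, undetectable, weak and clearly increased DKK4 signal, respectively.

Decision rule. If stimulated explants are positive while native EDAR-positive placodes remain at negative-control levels, we will report DKK4 as below detection. If stimulated explants are negative too, interpretation will wait until the probes and stimulation have been checked.

Limits. Our expectation rests on sparse evidence, which these controls let us test on this instrument. A negative result will not exclude trace or transient expression, show lack of function, or extend to adult skin or organoids.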